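An electrode array lifted from the brain may have a sheet of collagen over its tips. This is easily scored as scar, but the pia, the brain's ordinary surface membrane, is also collagenous and can peel away with the device. Sharper collagen images alone would still show both.

An antibody against Ly6G, meant to eliminate mouse neutrophils, can also reduce eosinophils in allergic lungs, probably because many of these cells display the same protein. A larger dose would be no more selective. The mechanisms differ, but each method recognises a property that two things possess.

**Exercise**

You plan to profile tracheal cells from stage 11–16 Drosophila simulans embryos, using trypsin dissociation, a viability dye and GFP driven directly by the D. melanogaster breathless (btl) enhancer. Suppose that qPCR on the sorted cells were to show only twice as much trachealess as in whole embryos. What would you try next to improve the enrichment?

**Solution**

Membership of this sample depends on one property, fluorescence. Stricter selection can remove objects that slipped in without the property, but keeps unwanted ones that truly have it. Green cells outside the trachea would be the counterpart of pia or eosinophils, so repeated sorting could cost you yield and still deliver a mixed profile.

In D. melanogaster, btl sorts trachea poorly despite its value for imaging. It is also active in midline, amnioserosa, lateral ectoderm and endoderm, so even midline subtraction falls short. In D. simulans this is a suspicion to test.

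Photograph entire embryos at high gain at each stage and list the green tissues. Sort at several stringencies, and assay markers for all of them, plus an unlabelled tissue. Lingering markers of unlabelled tissue suggest carryover, which tighter gates may reduce. If other green tissues are enriched as much as trachea, switch to another enhancer or a two-label intersection, and validate it the same way.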